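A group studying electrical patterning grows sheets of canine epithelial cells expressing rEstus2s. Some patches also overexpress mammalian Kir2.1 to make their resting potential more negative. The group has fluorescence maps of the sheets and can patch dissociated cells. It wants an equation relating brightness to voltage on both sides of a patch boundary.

Begin with a sensor switching between bright and dim states. Its dim fraction is p = 1/(1 + exp(−(V − Vh)/k)), with midpoint Vh and slope factor k. Normalized fluorescence is F = Fmax − Ap, where A is the amplitude. Rearranging gives

V = Vh + k ln[(Fmax − F)/(A − Fmax + F)].

Applying one curve everywhere assumes that the channel changes only V. However, Kir2.1 also lowers A and raises Vh, probably through contact with the sensor, and suppression persists without ion flow. Both parameters therefore depend on channel abundance. Any midpoint error passes directly into V, while an amplitude error distorts the scale, exactly where the patches lie.

To separate these effects, fix V. Clamp isolated cells of each kind from −120 to +80 mV, normalize to −120 mV, and compare the endpoint differences: loss = 1 − ΔF(with channel)/ΔF(alone). Expect very roughly a fifth for rEstus2s, although its size in these epithelia needs measuring.

A shared equation thus requires a resistant sensor. Try rEstus2s A79W, which is slightly slower, and confirm that the curves overlap. Otherwise, calibrate each population at its own Kir2.1 level.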